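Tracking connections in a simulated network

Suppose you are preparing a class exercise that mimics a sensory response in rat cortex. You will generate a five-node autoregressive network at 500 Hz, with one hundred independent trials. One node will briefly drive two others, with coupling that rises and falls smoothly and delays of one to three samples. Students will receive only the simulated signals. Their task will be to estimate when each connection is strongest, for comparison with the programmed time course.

The standard tool is a General Linear Kalman Filter fitted to all trials jointly. Before using it, recall where it goes wrong. In evoked rat EEG sampled at 1000–2000 Hz, joint fitting with typical constants fails to single out the driver, even though the model may fit very well. Such recordings call for separate trial fits or for downsampling.

This network is generated at 500 Hz, its trials are independent, and three lags cover every delay. Under these conditions joint fitting times peaks accurately, so the standard procedure applies.

1. Align the trials to the simulated stimulus, and keep them at their original rate.
2. Set the model order to three. Each sample lasts 2 ms, so this reaches the longest delay of 6 ms. Avoid padding the order, since surplus lags add false connections in simulated joint fits.
3. Set both adaptation constants to 0.02.
4. Run the filter once over all one hundred trials. At each time t it returns three coefficient matrices, A₁(t), A₂(t) and A₃(t), shared by every trial.
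5. Transform them to the frequency domain with B(f,t) = I − Σₖ Aₖ(t) exp(−2πi f k/500), where I is the identity matrix and k runs from 1 to 3.
6. Calculate squared partial directed coherence from node n to node m by dividing |Bₘₙ|² by the sum of the squared magnitudes in column n.
7. Average over the frequency band of the simulated interaction, and locate each connection's maximum in time.
8. Plot each estimate alongside the programmed coupling, and compare their peak times.

Fitting each trial alone would be a poor trade here. Those fits adapt more slowly and locate peaks less accurately, and peak timing is the purpose of the exercise. Have the students use the joint fit with three lags and constants of 0.02.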